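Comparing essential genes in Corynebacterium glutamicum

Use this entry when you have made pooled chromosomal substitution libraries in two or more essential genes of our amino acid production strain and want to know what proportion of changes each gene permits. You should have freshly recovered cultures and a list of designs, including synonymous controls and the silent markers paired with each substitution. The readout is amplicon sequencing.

Score the libraries only after variant loss has levelled off in all of them. Defective mutants can remain detectable after recovery and fade at a pace particular to each gene, so early scores are unequally inflated.

1. Confirm that each gene is essential in your medium, because survival otherwise says nothing about function.
2. Sequence the recovered pools. The proportion of synonymous controls found estimates editing coverage. Always require substitutions to appear with their silent markers, to exclude miscalled bases.
3. Grow overnight and save a generation-zero sample as your reference.
4. Propagate three cultures without exceeding OD600 0.5. Move about 1,000 edited cells per variant each time to limit chance losses. Unedited cells may dominate, so scale up accordingly.
5. Collect at generations 5, 10 and 15, counting log2(final OD/starting OD) for each passage. This growth dilutes out defective mutants.
6. Graph the proportion of edits with fewer than about ten reads over generations, matching depth per variant so that absence means the same everywhere. **Choose one endpoint at which every curve is nearly flat.** Fifteen generations is borrowed from limited E. coli evidence, so continue if any curve still rises.
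7. Divide the substitutions present at that endpoint by the number designed. Record the decrease since recovery, because no standard factor predicts it.
8. Look for slow growers, which long passaging can also eliminate. For variants starting with five or more reads, fit log frequency against generations, weight by inverse Poisson variance, and subtract the modal slope. Mark strongly negative survivors as impaired or still declining.
9. Verify depletion at catalytic residues and agreement between independently constructed libraries. Rebuild unexpected survivors singly, since persistence in a pool does not prove function.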